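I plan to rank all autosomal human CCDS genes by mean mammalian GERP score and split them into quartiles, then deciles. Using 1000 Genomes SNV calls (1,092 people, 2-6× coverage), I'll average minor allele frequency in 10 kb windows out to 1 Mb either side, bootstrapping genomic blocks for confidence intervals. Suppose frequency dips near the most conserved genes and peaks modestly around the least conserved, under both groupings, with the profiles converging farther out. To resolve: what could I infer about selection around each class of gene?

Let's start with what short-read variant calling assumes: each read comes from one identifiable locus, present in two copies per person. Highly conserved genes mostly fit. But by sorting for low GERP, we enrich for rapidly changing, duplicated families, such as olfactory receptors, zinc-finger genes and immune clusters. Our ranking therefore partly sorts by how trustworthy the calls are.

When reads from one copy land on another, a fixed difference between copies looks like a heterozygous site in many people. We get an apparently common variant, and at 2–6× coverage individual genotypes offer little evidence against it. Filtering removes many such sites, but how many would need to survive? Taking a rough baseline frequency of 0.07, just 1% of calls at a false frequency of 0.4 adds about 0.003. That is already a modest peak, and it is plausible in these regions. Deciles would concentrate the artefact, bootstrapping would preserve it, and it would fade with distance, just as we've supposed.

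We also have to ask whether a real peak would describe the whole class. The HLA region has many truly common variants and many neighbouring genes, so overlapping windows count it repeatedly. A few such regions could lift the average while the typical gene shows nothing. Relaxed constraint alone would only bring frequencies towards the neutral level, although that could sit slightly above flanks affected by background selection.

So we can reasonably read the dip as purifying selection in and around conserved genes, including effects on linked sites. We can't infer balancing or positive selection on the least conserved class, because mismapping and a few exceptional loci could produce its entire peak. We should rerun with the strict accessibility mask, exclude segmental duplications and copy-number-variable regions, check for excess depth and heterozygosity, and separately drop HLA. The peak will probably shrink while the dip persists, and only a broadly shared remainder in unique sequence would warrant a class-wide biological explanation.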